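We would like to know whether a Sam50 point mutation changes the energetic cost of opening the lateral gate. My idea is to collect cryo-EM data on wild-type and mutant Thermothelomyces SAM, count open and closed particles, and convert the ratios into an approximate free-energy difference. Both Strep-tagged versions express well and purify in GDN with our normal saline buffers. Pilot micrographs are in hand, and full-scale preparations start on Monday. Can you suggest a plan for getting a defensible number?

Your counts are meaningful only for unpaired complexes. Detergent-solubilized SAM can form artificial, oppositely oriented dimers with open gates, so a mutation that changes stickiness could appear to change gate energetics. Discarding dimers afterward also costs particles.

On Monday, give both variants 200 mM arginine before adding detergent, check the pH, and maintain that concentration through affinity washing and elution. Use arginine-free buffer for size exclusion.

Prepare a small untreated batch of each as well. Compare the final concentrates by blue-native PAGE and check subunit content on denaturing gels. The best dose is unsettled, so find the lowest that leaves both variants mostly single. Should either remain paired, use a thermal unfolding and aggregation screen to nominate other additives, then judge them by native gel after including them from extraction onward.

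Exclude residual dimers before counting. For each variant, calculate K as open particles divided by closed particles, then use ΔΔG = −RT ln(K_mutant/K_wild-type). Repeat with independent preparations, and report an apparent value, since detergent, freezing and classification can all affect the populations.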